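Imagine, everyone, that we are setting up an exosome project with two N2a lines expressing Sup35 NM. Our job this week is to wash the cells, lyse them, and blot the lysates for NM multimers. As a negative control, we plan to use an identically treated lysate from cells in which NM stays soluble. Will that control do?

Keep the soluble-only lysate as your negative control. You would need a different one if you were cross-linking exosomes, because vesicles from soluble-only cells give a diffuse smear that their lysate lacks. In that experiment, a lysate control would miss the background.

But notice what goes into our tubes: every sample is a cell lysate. Whatever causes the vesicle smear, our control already matches the material being tested. So load comparable amounts of NM, process all the lysates together, and score multimers against the soluble-only lane.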